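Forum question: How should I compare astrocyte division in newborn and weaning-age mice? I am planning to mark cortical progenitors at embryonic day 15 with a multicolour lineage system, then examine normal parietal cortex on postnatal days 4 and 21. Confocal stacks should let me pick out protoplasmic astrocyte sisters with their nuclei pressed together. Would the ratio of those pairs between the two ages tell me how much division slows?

Best answer: Measure proliferation with EdU, given 24 or 48 hours before fixation, or with Ki67 staining. Use one protocol for both ages and compare the positive percentage of labelled astrocytes, layer by layer.

Your pair ratio would come out near one despite a real decline. At either age, around 20% of labelled protoplasmic astrocytes belong to these doublets. Reading them as fresh divisions overstates activity at weaning, and because they occur at every depth, it also hides the upper-layer bias of proliferation.

Why they persist is less certain than the fact that they do. New sisters drift apart on average, but less at day 7 than at day 4. The likely explanation is that some later pairs stall next to each other, although a lasting halt is unproven. Alternatively, a fixed share of divisions may leave nuclei that never part, making some doublets single cells with two nuclei.

The procedure is the same under either explanation. Describe doublets separately as spatial arrangement, with a stated threshold of about 6 µm, and calculate the slowdown from your marker.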